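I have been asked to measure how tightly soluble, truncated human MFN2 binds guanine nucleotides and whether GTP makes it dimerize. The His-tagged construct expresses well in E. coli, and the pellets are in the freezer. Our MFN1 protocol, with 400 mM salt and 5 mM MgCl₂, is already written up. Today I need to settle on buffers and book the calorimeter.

I should not copy that protocol. MFN2 releases GDP slowly and stays paired after hydrolysis, so I would mostly collect dimers carrying bacterial nucleotide. Filled sites would depress the apparent stoichiometry, and existing dimers would hide assembly.

The essential change is to raise the salt and withhold magnesium until the last column. Their separate effects are unknown, so I will do both.

Working at 4 °C and pH 7.5 with 2.5 mM β-mercaptoethanol, I will lyse and run Ni-NTA in magnesium-free HEPES buffers containing 1 M NaCl. Overnight dialysis and tag cleavage will follow in 20 mM HEPES and 800 mM NaCl. After removing the protease and tag, I will gel-filter into 20 mM HEPES, 150 mM KCl and 5 mM MgCl₂, including 1 mM DTT except for calorimetry.

Before titrating, I want light scattering to show a monomer near 50 kDa. Since monomers can also hold GDP, I will denature an aliquot and check for released nucleotide by ion-pair reversed-phase HPLC at 254 nm.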